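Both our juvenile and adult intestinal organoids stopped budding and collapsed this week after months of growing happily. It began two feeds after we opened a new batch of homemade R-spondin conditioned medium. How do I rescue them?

Take them off the new batch today, as it is very likely low in active R-spondin. Feed with freshly made medium containing the old batch, a neighbouring lab's proven batch or recombinant R-spondin 1 at 500 ng/ml to 1 µg/ml. Use fresh EGF (50 ng/ml) and Noggin (100 ng/ml) too, which covers a mixing error. Commercial complete intestinal medium also works.

Assuming these are mouse small intestinal organoids, add 3 µM CHIR99021 or 50% WNT3A conditioned medium for two to four days to boost surviving stem cells, plus 10 µM Y-27632. CHIR is also your best stopgap if good R-spondin is days away. Human or colonic lines need their usual WNT source throughout.

If the domes are full of debris, collect them in cold medium, spin at about 200 g for three to five minutes and re-embed in fresh Matrigel, pooling wells of the same line. Avoid enzymes and hard pipetting, and don't split until they are growing. Round cysts within three to five days are a good sign, and budding should return several days after withdrawing the extra WNT stimulus. Keep even grim wells for ten days, but thaw backups into proven medium now if you have them.

To confirm the cause, grow healthy organoids in known good R-spondin, the new batch at its usual and double concentration, and both sources together. If doubling it or adding good R-spondin restores growth, the batch is weak. If it harms them even alongside good R-spondin, suspect toxicity, particularly selection antibiotic carried over from the producer cells. If everything fails, check the base medium, supplements and Matrigel, and test for mycoplasma.

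Remake the batch from early-passage producer cells, leaving selection antibiotic out during conditioning. In future, test each batch against the old one for two passages, or by TOPflash, before the old one runs out. Give rescued cultures two or three passages before experiments, and use thawed stocks for any juvenile versus adult comparison, since the crash may have selected them differently.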